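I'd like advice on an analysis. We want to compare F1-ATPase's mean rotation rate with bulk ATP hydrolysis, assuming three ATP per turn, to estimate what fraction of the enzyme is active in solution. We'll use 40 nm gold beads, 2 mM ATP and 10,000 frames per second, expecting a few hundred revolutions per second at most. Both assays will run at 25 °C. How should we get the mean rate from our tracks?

Most people would ask whether the camera can keep up, but your rates lie far below half the frame rate. I would think harder about deciding which beads count. A definition drawn from the most recognizable specimens leaves out faint ones, and the remainder may misrepresent the group. Immunologists meet this with Thetis cells: requiring their usual marker misses about half of one subset in young mice, because those cells make so little of it.

Your tempting marker is a visible ring. Most working motors may lack one, and those that have it can be slower, for reasons still unproven. Their mean could be about 20% low, although an ATP titration would give a good fit and an ordinary Km. Dividing bulk turnover by three times that speed would overstate the active fraction.

Use the directional spectrum both to find rotors and to time them, because false crossings of the orbit's center make noisy angle traces lose turns. Remove pairs and jumping tracks, then compute forward and reverse power, F and R, from x + iy. Calculate sum(F − R)/sum(F + R) up to half the frame rate, starting at 10 Hz or 5% of typical speed, whichever is lower. Begin with thresholds of 0.15 overall and 0.2 while spinning, checked against a chamber without ATP. Fit a Gaussian to F − R for each bead's longest spinning stretch, and use the mean of the centers.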